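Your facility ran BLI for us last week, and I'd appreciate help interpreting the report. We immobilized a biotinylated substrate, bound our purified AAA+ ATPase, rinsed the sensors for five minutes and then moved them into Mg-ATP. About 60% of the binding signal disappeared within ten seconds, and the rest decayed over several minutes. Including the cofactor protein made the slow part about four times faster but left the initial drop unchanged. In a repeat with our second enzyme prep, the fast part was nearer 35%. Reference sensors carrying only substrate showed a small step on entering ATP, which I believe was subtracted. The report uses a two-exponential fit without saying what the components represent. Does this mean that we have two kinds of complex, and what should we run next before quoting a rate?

Possibly, but a two-exponential fit alone doesn't establish it. My best guess is that you have two nucleotide states. Enzyme that is empty, or lost its nucleotide during the five-minute rinse, could bind ATP and release at once, while ADP-bound enzyme must first exchange nucleotide, which the cofactor may accelerate. Different ADP occupancy would also explain 60% versus 35% between preps.

To test this, compare rinses of 30 seconds, five minutes and 15 minutes, with and without 1 mM Mg-ADP, using both preps. The fast fraction should grow with longer nucleotide-free rinses and shrink with ADP. Apyrase-treated enzyme should be mostly fast, provided it stays assembled.

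If the fractions don't move, suspect partial oligomers or nonspecific binding. Check the preps by gel filtration or mass photometry, lower the substrate loading, and include enzyme on sensors without substrate. Also confirm the reference subtraction in the raw traces and match Mg and buffer between wells, although a small step is unlikely to explain 60%.

For now, report both amplitudes and say that the fast phase is largely complete within ten seconds. The slow phase can be given as an apparent rate, accelerated about fourfold by cofactor. Before quoting a firm constant, repeat with a defined nucleotide state, a cofactor titration and free substrate in the dissociation well to block rebinding.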